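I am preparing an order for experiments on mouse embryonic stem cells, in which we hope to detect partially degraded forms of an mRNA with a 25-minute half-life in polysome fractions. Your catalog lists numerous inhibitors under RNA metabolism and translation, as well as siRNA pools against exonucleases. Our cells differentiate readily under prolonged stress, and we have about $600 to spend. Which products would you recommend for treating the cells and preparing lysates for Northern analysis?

I'd prioritize actinomycin D, emetine and a recombinant RNase inhibitor. Briefly stopping transcription lets existing mRNA enter decay without replacement, enriching fragments without days of knockdown stress. As rough allowances, budget $150 for the drugs, $100 for RNase inhibitor and $250 for TRIzol LS. Check current prices, and note that this assumes you have blotting supplies.

Start with 5 µg/ml actinomycin D for 25 minutes, one half-life, then add 100 µg/ml emetine for ten minutes to freeze ribosomes. This may not carry over to stem cells, so compare a shorter block and emetine alone for fragment enrichment, and check that actinomycin D leaves the polysome profile unchanged.

Lyse on ice in 20 mM Tris at pH 7.5, 150 mM KCl, 5 mM magnesium chloride, 1 mM DTT and 1% Triton X-100, with 200 U/ml RNase inhibitor. Separate on 10 to 50% sucrose and probe each end of the coding region. Fragments degraded behind ribosomes should hybridize only to the 3′ probe. Extract a parallel dish directly to identify fragments caused by handling.

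If signal is weak, use more cells and pooled polysome fractions. Keep Xrn1 and nontargeting siRNAs (roughly $350 extra, plus transfection reagent) as a fallback, since XRN1 degrades decapped mRNA on ribosomes. Transfect at 20 to 30 nM and harvest by 48 hours, maintaining LIF and checking knockdown, colony morphology and Nanog.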